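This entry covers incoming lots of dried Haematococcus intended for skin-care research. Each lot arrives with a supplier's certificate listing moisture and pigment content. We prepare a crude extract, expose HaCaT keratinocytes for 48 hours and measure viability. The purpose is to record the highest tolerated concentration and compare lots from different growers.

1. Gently suspend every lot at 10% w/v in isotonic medium. Even freshwater algae carry cultivation residues, which can make one grower's biomass seem far more toxic.
2. Pellet at the lowest effective speed, then wash once more, saving both liquids. This is the decisive step, because residues dissolved in a lysate cannot be spun or filtered out.
3. Restore the volume, bead-mill at 4°C and inspect microscopically, since unbroken cells withhold their contents.
4. Clarify at 200 × g for 10 minutes to keep pigments suspended. Store at −70°C.
5. Titrate washed and unwashed preparations from 1% to 0.0001% starting powder for all 48 hours. Evidence for washing comes from brief intestinal-cell exposures, so verify the benefit here.
6. Test the saved liquids at equivalent doses, and wash again if the last is toxic. What they remove is unidentified and may matter if the product will contain whole powder.
7. Compare protein and pigment across fractions, because a depleted extract also looks harmless.
8. Work at half the washed limit for a margin, and confirm viability.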